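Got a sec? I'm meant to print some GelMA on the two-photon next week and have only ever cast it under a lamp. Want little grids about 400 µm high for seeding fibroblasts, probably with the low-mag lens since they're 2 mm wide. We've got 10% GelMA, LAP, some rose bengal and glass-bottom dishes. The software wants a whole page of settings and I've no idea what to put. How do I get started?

Start with a dose test on small blocks, since settings transfer poorly between printers. I'd use rose bengal, because LAP responds weakly at the usual 780 to 800 nm and may struggle with a low-mag lens. Treat these numbers as starting points.

1. Ask the facility manager which objective can print through a dish. Some low-mag lenses are designed for dipping into resin, and you need enough working distance for the glass plus 400 µm of gel.
2. Methacrylate-silanise the glass beforehand so the grids stay attached.
3. Dissolve 10% GelMA in PBS at 37 to 40 °C with about 1 mM rose bengal (1 mg/mL), protected from light. If available, add 50 to 100 mM triethanolamine, adjusted to pH 7.4, to help crosslinking.
4. Fill a roughly 0.5 mm spacer, cover it to prevent drying, and let it set. The solid gel supports the print.
5. For a 10x, try 3 µm slicing and 0.5 to 1 µm hatching with solid fill. Start about 10 µm inside the glass for anchoring. You may need to find the interface manually, as automatic detection often struggles with hydrogels.
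6. Print 100 µm blocks at 40, 60, 80 and 100% of permitted power, each at 5, 10, 20 and 50 mm/s. Bubbles mean too much dose, while blocks that wash away usually had too little.
7. Develop in PBS at 37 °C for 30 to 60 minutes, changing it a few times. Keep everything wet.
8. Use the fastest setting that gives sharp blocks to print one full grid, with walls around 50 µm thick. Allow 10 to 20 µm overlap if it needs stitching. If it develops short or distorted, try finer slicing before more power, since even overlapping layers may bond weakly with a low-mag lens. The limit depends on the material, so check it on developed 400 µm tall blocks.

If nothing survives, slow down, then try a 20x or 25x with stitching. A photomask with your LAP and lamp is a good fallback for simple, coarse grids.

Before seeding, wash for a day or two in sterile PBS with antibiotics. Residual rose bengal is phototoxic and fluoresces red, so plan on green stains.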